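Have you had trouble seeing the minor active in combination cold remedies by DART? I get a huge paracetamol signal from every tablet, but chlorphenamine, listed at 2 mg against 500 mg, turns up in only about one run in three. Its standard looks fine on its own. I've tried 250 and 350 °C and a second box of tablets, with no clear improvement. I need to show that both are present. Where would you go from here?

Paracetamol is probably suppressing the chlorphenamine, a common problem at 250 to 1, with uneven sampling adding to the variability. I'd separate them first.

1. Crush a whole tablet and shake it with 10 mL of 1 M sodium hydroxide and 5 mL of MTBE or hexane. Paracetamol stays mostly in the alkaline water.
2. Dry a few microlitres of the upper layer on a glass tip and run at 250 °C, in triplicate, after an extraction blank.
3. Look for 275.13, its chlorine partner at 277.13 (a third as high) and the 230.07 fragment, matching them to your standard.

Your direct run already shows the paracetamol. If the extract is weak, concentrate it and check recovery with a spiked tablet, or fall back on LC-MS.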